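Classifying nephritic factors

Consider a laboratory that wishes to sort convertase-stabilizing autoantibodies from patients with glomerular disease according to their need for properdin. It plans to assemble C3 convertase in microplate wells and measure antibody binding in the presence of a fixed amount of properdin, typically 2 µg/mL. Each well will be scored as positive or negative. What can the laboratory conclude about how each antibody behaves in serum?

A positive well establishes binding and leaves the subtype open. Most sera that stabilize convertase only when properdin is blocked remain positive, because this concentration removes only part of their binding. If these antibodies compete for properdin's site, that would explain their sensitivity to it. A functional assay in whole serum does not detect them.

Classification therefore requires two functional conditions. Patient serum is mixed equally with normal serum and tested in the two-step rabbit erythrocyte hemolytic assay, with and without the properdin inhibitor Salp20 (6.25 µg/mL of undiluted serum). Unblocked reactions are scored at 30 and 40 minutes and blocked reactions at 50 and 60, relative to matching pooled normal serum. Each cutoff is the healthy donor mean plus three standard deviations, with outliers excluded.

Activity confined to the blocked condition defines an inhibited factor, activity confined to the unblocked condition a dependent one, and activity in both an independent one. The laboratory should classify on this basis, using a properdin titration of binding for corroboration.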